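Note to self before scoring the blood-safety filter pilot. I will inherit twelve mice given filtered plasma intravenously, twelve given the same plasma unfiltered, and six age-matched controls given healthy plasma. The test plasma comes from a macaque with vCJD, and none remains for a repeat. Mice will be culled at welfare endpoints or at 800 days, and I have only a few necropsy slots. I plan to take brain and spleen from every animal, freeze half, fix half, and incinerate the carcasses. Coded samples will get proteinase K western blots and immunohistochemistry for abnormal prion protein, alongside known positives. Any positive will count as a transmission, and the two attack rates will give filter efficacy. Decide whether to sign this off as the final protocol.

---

Whatever infectivity the plasma holds is probably scarce, and may differ physically from the aggregates found in brain. The filter could remove some forms and pass others. What remains enters a vein, crosses a species barrier and has up to 800 days to act. The protocol assumes that every resulting infection will leave recognisable abnormal prion protein in brain or spleen.

For classical vCJD that is reasonable, and the spleen should catch many infections that never reach the brain. Residual inoculum is an unlikely source of positives after so many months, and coding deals with reader bias. Twelve mice per arm will give only a rough efficacy, but that is acceptable in a pilot and cannot now be changed.

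The harder case is a mouse culled with hindlimb weakness whose brain and spleen test negative. As a matter of background knowledge, prions can change phenotype on crossing species and cause disease with little or no protease-resistant protein. Peripheral infection can also reach the nervous system through the spinal cord, so disease concentrated there is a credible risk. Both planned assays look for abnormal protein and could fail together, while the known positives would show only that the classical form is detectable.

That mouse would be scored as uninfected, and its cord would already be ash. Nothing would remain to distinguish a transmitted myelopathy from a tumour or age-related degeneration. If the filter preferentially passed material causing such disease, it would appear protective while still transmitting illness. This is not the most probable outcome, but it is plausible, and there is no plasma for a second attempt.

The protocol should not be signed off as written. At each existing necropsy, controls included, the spinal column should also be removed, with segments fixed and frozen, which needs minutes and no additional slot. Neurological signs and coded brain and cord histology should then be scored against the healthy-plasma controls regardless of prion protein status, with that outcome reported beside the confirmed attack rates.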